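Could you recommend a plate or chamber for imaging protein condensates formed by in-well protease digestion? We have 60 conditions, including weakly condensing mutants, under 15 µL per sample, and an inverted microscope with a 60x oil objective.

I'd use a black 384-well plate with a #1.5H glass bottom, such as those from Cellvis. It suits your oil objective, holds all 60 conditions in duplicate, and lets you add protease directly. Standard wells are near their lower limit at 12 to 14 µL, so spin at about 100 × g for a minute and check with buffer that the bottom stays covered and the volume holds overnight.

- Passivate the glass, because adsorption and wetting can hide weak condensation. Clean with 2% Hellmanex, etch with 1 M NaOH, rinse thoroughly and coat with mPEG-silane. A quicker option is 1 mg/mL BSA for 30 minutes followed by rinsing, though BSA can enter some condensates.
- Leave the outer two rows and columns free of samples, since they evaporate fastest and the objective may hit the skirt or holder. Fill neighbouring wells with water and apply an adhesive seal.
- Add 1 µL of protease to 13 µL of sample, keeping carried-over glycerol and salt constant. For TEV, start near 1:20 by mass for one to two hours. Mix, seal and spin immediately, before droplets form.
- Stagger additions to match imaging order, and take short z-stacks upward from the glass in several fields, since small droplets settle slowly.
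- Weak mutants can stay clear for many hours after cleavage, probably because they nucleate slowly. Keep the plate sealed at constant temperature and compare all constructs at the same late time, starting with at least 12 hours.
- Include wild-type, uncleaved and protease-only controls, and run finished reactions on a gel so that poor cleavage isn't scored as weak condensation.

If you need smaller volumes, the glass-bottom ibidi 15-well angiogenesis slide, now sold as µ-Slide 15 Well 3D, has 10 µL inner wells, though you'd need four per replicate. For 3 to 5 µL, use a multiwell silicone gasket on a PEG-coated coverslip and close it with a second coverslip.

Try the wild type and your weakest mutant first to settle the coating and timing. Image a dilution series at about 2, 12 and 24 hours, and use the earliest time after which no more wells develop droplets. For the full run, spread oil under all the sample wells beforehand so the objective doesn't run dry as it travels.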